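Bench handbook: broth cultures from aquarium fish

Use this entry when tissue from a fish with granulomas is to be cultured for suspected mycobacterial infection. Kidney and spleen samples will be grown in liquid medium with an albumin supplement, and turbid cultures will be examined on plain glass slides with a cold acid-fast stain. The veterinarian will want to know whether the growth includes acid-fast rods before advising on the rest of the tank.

Fix these smears with heat and then with UV-C before staining. Heat by itself secures mycobacterial broth poorly and can make a positive culture look negative. The benefit of UV-C extends to nontuberculous species, so expect it with fish isolates and confirm it in step 5.

1. Check that the medium contains about 0.5% albumin. UV-C makes this protein into a film that endures staining and very likely carries the rods through with it. For washed cells, adding 0.5% bovine serum albumin is worth a try.

2. Spread one drop across a 1 cm circle and let it dry. Prepare uninoculated medium alongside it to reveal artifacts or carryover.

3. Heat at 65°C for 2 hours. Keep using your normal precautions afterward, because fixed cells may be alive.

4. Irradiate with the smear facing the lamp and nothing over it, since lids can block UV-C. This step matters most. Begin at 10 minutes and about 3.5 mW/cm² in a crosslinker, or allow no less than 4 hours under a cabinet's germicidal tube. These exposures set a film from medium alone, and your lamp's best time for keeping rods may be different.

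5. When setting up, make pairs of smears from positive cultures and cover one of each pair with paper during irradiation. Stain both and count 100 fields on each. If both come out bare, recheck the dose and the albumin.

6. Stain and read normally. Haze is expected, and the background may be darker or hold more debris, so consult the medium control before calling doubtful objects rods.

Two results would justify changing this procedure. Consistently plentiful rods on the covered slides would make heat alone acceptable, and faint rods on the exposed slides would call for trying a shorter exposure. Direct tissue smears need their own paired comparison, as UV can weaken acid-fast staining. Unless your checks point otherwise, irradiate every broth smear.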